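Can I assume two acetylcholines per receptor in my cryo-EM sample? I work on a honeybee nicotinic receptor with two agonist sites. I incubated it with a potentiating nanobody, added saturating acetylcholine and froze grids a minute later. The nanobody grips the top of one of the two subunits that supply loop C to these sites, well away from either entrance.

No. Anticipate that the pocket whose loop C belongs to the contacted subunit may be closed but empty, while the other fills. A potentiator favors the agonist-bound shape, so when it arrives first it can shut that lid remotely and keep out even saturating acetylcholine. Evidence for this is thin, so test it. Refine without symmetry, contour on the uncontacted site's ligand, and inspect the contacted site at that level, checking that side chains are equally clear. Then freeze a sample given acetylcholine first. Density that appears only then supports exclusion.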